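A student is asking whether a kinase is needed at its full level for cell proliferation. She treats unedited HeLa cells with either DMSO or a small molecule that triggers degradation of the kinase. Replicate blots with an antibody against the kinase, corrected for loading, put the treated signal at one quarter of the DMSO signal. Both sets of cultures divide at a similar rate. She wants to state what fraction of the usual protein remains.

**When can an untreated control misrepresent normal expression?**

It can do so when a tag or control cassette has been inserted into the gene, since insertion alone may shift expression. The unmodified parent must then be measured with a tag-independent assay.

**Does that concern apply here?**

It does not. Her cells are unedited, so the DMSO cultures already supply the normal baseline.

**What should she report?**

She should divide treated by DMSO as usual and report, with uncertainty, that about 25% remains. Proliferation tolerates that reduction under these conditions, although the remaining kinase may still be necessary.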